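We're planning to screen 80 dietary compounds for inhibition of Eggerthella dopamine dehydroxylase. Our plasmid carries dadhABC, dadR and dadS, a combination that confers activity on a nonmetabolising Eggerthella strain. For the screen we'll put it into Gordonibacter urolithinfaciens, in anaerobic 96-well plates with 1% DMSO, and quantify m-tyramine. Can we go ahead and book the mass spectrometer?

Your confidence in the construct comes from one background, and you will use it in another. Success in a close relative of the donor shows only that insert and recipient together are sufficient. Whatever the recipient quietly contributes is lost when you change cells.

The Eggerthella strain presumably supplies partners that your plasmid lacks. In Gordonibacter the same insert is inactive, even though that host makes dehydroxylases of its own. Every well, including the solvent controls, would look fully inhibited, and you would learn nothing about the compounds.

Hold the booking until the insert covers the whole dopamine-induced cluster. This host needs five more genes, dadhD–H. Adding just the convincing ones, the chaperone and two membrane ferredoxins, won't do, because a helicase-domain gene and a hypothetical gene are equally necessary. The catechin cluster's accessory set is no shortcut either.

Assemble dadhA–I with dadR and dadS under native control. Then run one plate of that strain and an empty-vector strain in 1% DMSO, and start the screen once LC–MS/MS shows consistent product that depends on the insert.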